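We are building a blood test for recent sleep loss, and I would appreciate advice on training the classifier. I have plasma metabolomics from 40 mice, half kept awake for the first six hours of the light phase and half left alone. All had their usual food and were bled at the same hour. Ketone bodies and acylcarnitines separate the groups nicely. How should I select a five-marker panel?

First, rerun the protocol measuring food intake and weight change against each mouse's two-day baseline at bleeding time. Your classifier may be learning an energy deficit, because sleepless mice can shed around 5% of their weight with food present. This may not hold in your facility, as intake ranges from unchanged to over double across laboratories.

Weight loss calls for fasted sleepers or supplementation during deprivation, since pair-feeding cannot equalize energy spent. Increased eating calls for matched rations or no food in either group, and does not rule out a deficit. Select markers that survive these controls.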